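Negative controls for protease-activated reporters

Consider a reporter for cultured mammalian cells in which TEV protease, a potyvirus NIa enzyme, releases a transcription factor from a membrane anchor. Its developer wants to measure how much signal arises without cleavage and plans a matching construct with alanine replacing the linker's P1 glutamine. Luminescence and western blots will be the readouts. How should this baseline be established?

Check the control for cleavage products before treating its signal as background. Other NIa proteases cut Arabidopsis EML2 in leaves despite a P1 alanine, and a TEV linker could share that weakness.

Tag both ends of the original and mutated reporters, then transfect each with active or inactive protease into the intended cells. Retain a mutant that produces no fragments while the original is cleaved efficiently. Where active enzyme alone generates products resembling the original's in size, try converting both P2 and P1 to alanine, and blot again before setting the baseline.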